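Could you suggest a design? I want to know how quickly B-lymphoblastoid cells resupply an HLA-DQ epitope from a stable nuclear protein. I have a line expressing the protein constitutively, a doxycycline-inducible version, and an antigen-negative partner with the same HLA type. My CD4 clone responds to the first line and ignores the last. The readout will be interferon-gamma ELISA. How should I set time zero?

Most people would worry first about the clone recognising something else on these cells, but its indifference to the matched negative line answers that.

What concerns me is that you want the rate of an ongoing process, and one of your options starts it from an empty store. When output draws slowly on accumulated material, a clock started at switch-on also counts the time spent accumulating it.

Here the store is the nuclear protein. After induction, CD4 recognition of such antigens can take 36 to 48 hours to begin and a week or more to level off. You could easily report that wait as sluggish resupply.

Use the constitutive line and clear its surface instead. Although class II is often considered acid-resistant, a long, cold wash can remove its T cell-detectable epitopes, along with those of class I, and the cells survive. Wash in PBS, then resuspend gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with excess complete medium and wash several times. That is time zero.

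Evidence for DQ is thin, so confirm viability and near-complete loss of recognition in an immediate sample. Reculture the rest beside unstripped cells, sampling through the first day and for several days more. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Subtract the negative line's signal from both cultures, and plot stripped divided by unstripped against time.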